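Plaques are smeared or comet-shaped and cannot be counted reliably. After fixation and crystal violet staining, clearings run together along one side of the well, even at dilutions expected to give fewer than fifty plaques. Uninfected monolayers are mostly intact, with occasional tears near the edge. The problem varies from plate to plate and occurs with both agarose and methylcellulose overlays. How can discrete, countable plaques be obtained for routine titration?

Most likely, virus is spreading in liquid moving beneath or within the overlay. With both overlays affected, check handling first.

- Residual inoculum can leave a fluid film. Aspirate completely after adsorption, a few wells at a time to prevent drying, and overlay immediately.
- Movement or tilt carries progeny sideways. Let agarose set for 15 to 20 minutes on a level bench, then leave plates undisturbed on a level, vibration-free shelf. Methylcellulose never sets, so avoid even moving plates to inspect them.
- The overlay may be too thin. Use final concentrations of 0.6 to 0.8% agarose or 1 to 1.5% well-mixed methylcellulose.
- Inoculum may pool during adsorption. Use 200 to 400 µL per well of a six-well plate and rock every 15 minutes.

The edge tears suggest pipetting or plug-removal damage. Add agarose down the wall at about 40 °C, and fix through the overlay with 4% formaldehyde for at least an hour before removing it.

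To distinguish the causes, incubate duplicate plates in opposite orientations, marking the side facing the door. Tails pointing the same way relative to the incubator implicate tilt or vibration, while smears following the pipetting side implicate handling. Round but crowded plaques on one side suggest pooling.

If smearing persists, fix a day earlier or immunostain foci before they merge. TCID50 is a dependable fallback.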